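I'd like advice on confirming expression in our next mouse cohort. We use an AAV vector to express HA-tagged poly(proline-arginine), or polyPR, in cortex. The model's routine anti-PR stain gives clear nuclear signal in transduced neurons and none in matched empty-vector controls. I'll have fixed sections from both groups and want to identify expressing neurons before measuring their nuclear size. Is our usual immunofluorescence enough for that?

Yes, go ahead with it. The concern with polyPR arises when sections are blank, as they can be in 400-repeat C9orf72 knock-in mice that do express the protein. There you would test denatured lysate before judging the line. Your model already stains specifically above matched negative controls, which is enough to confirm expression in the stained cells.

Keep your established fixation and antibody conditions, and process polyPR and empty-vector sections in the same batch. Add a neuronal marker and a DNA stain, and acquire all images with the same settings. Set the positivity threshold from the empty-vector sections before you score the experimental group.

Outline nuclei using the DNA channel, so that polyPR brightness does not influence their apparent size. Summarize the measurements per mouse, since cells from one animal are not independent replicates.

Describe the remaining neurons as unstained, without assuming that they lack polyPR. Report expression where you see specific signal, and proceed with the nuclear measurements on those cells.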